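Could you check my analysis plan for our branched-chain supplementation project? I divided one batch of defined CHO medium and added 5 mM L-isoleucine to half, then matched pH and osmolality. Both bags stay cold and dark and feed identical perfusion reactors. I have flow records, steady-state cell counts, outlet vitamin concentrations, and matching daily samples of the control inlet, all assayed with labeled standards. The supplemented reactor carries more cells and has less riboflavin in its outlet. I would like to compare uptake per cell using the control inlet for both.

Reading the lower outlet concentration as faster uptake per cell would overlook the difference in cell density. More cells can draw down more riboflavin while each consumes the same amount. Your planned mass balance handles that.

A shared inlet value becomes misleading when a supplement changes the vitamin content before the medium reaches the culture. Millimolar keto isoleucine can do this to riboflavin, and keto leucine may too, so media containing them need their own measurements. You added L-isoleucine, the ordinary amino acid already present in the base medium. Neither bag received a keto acid and both are handled alike, so go ahead with the common inlet.

1. Choose a window in which viable cell density, flow and outlet concentrations are stable in each reactor. The steady-state equation assumes that nothing is accumulating.
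2. Calculate each perfusion rate, D, as daily feed volume divided by working volume. The feed should equal harvest plus bleed.
3. Take Cin from the control inlet sample for that day. If the supplement added appreciable liquid volume, apply the ordinary dilution factor.
4. Calculate q = D × (Cin − Cout)/Xv, using each reactor's own outlet concentration and viable cell density. With D per day, concentrations in µM and Xv in millions of cells per mL, q is in nmol per million cells per day.
5. Treat background loss inside the vessels as you normally do. Subtract it if you have a value, or label the rates as apparent uptake.
6. Average the daily rates over the window and show their spread. Repeated days from one reactor describe that run and are not independent biological replicates.
7. Compare the two rates. If they agree within uncertainty, cell density and flow account for the lower outlet. If they differ, report a difference in uptake per cell between these runs.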